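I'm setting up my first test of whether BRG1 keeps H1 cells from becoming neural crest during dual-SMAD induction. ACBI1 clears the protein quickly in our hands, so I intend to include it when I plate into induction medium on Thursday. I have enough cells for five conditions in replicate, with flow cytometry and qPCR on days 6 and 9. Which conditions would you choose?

Start dosing on Wednesday, 24 hours ahead, with 0.5 µM ACBI1 in pluripotency medium. Despite rapid degradation, a Thursday start can leave crest markers at baseline and wrongly suggest that BRG1 is dispensable.

Run DMSO, Wednesday through day 9, Thursday through day 9, and two Wednesday starts washed out on day 0 or day 3. Refresh compound daily. The first two conditions answer your question, while the others separate onset from duration. Check on Thursday that pretreated cells lack BRG1 but keep OCT4 and NANOG, and confirm that BRG1 returns after washout.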